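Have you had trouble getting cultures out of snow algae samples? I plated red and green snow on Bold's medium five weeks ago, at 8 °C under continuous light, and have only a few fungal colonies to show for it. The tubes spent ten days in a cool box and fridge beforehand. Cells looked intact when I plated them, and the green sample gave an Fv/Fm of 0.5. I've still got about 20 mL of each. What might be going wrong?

Blank plates are common with snow algae, and your two samples probably have different problems. The green one is the better prospect, so concentrate on that, though its Fv/Fm alone doesn't show that it was still photosynthesising.

1. The red cells are probably dormant cysts. These are often Sanguina, which has resisted routine culture, so changing the medium may not help. Red snow isolates frequently turn out to be minor companion species, so check their identity by sequencing.
2. The green cells may dislike agar or full-strength medium. Many snow flagellates start better in liquid, so try 0.5 mL of sample in 5 mL of Bold's at quarter and tenth strength, and in filter-sterilised meltwater if you can get it.
3. Conditions may be too warm or bright. Try 2 to 4 °C and 20 to 40 µmol photons per square metre per second on a 16 hour day, with duplicates at 8 °C for comparison.
4. They may just be slow. Colonies can take two or three months, so keep the plates sealed, cut out the fungi and search for microcolonies under a dissecting microscope.
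5. The cells may have declined in storage. Fv/Fm can outlast electron transport, so run a rapid light curve on what's left. No transport could mean dormancy or death, so repeat after a week or more in dim light.

First examine a drop of each on a chilled slide. Swimming or dividing cells are your best prospects, while thick-walled cysts suggest dormancy. If fungi take over, wash single cells through sterile drops into separate wells. Keep half of each sample near freezing in dim light as a fallback.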